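It looks cautious to drop very common genetic variants when estimating adaptive evolution. Yet without recombination, beneficial mutations can drag mildly harmful ones to high frequency. The cutoff removes the evidence of those passengers, and adaptation is overstated.

Chemists who remove fat from lipid extracts with hexane also lose ceramides, while phospholipids stay in the methanol. The mechanisms differ, but each step excludes a distinctive part of the evidence.

**Exercise**

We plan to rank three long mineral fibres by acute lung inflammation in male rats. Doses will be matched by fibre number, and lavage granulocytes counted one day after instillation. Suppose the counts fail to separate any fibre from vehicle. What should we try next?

**Solution**

Collection here favours whatever moves freely, and such selection gives an unrepresentative remainder. Granulocytes lodged in tissue are missed, like the common variants and the ceramides. Counts would err low, and an injurious fibre could pass as mild. Adding lavage animals would not remove that bias.

In mice, lavage can understate long-fibre inflammation enough to invert a ranking, possibly because congestion keeps cells from washing out. In rats this is a suspicion to test. Repeat with separate histology animals at the same dose and time, including a long-fibre control. Fix their lungs unlavaged, section every lobe, and score coded slides for infiltrates and thickening. Rank on both readouts, calling a fibre weakly inflammatory only when both are low.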